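A hasty reader would take mTOR inhibitors for starvation in a bottle, since both silence the same kinase. Yet in HeLa cells, starvation brings the AP-5 protein complex to lysosomes and the drugs remove it, possibly because the drugged kinase lingers on the docking sites.

Bacteria offer a related surprise. Spare copies of a protease gene ought to mask a mutation that confers antibiotic resistance, but faulty subunits can bind the good ones and disable them too. In both cases, an idle protein keeps its attachments.

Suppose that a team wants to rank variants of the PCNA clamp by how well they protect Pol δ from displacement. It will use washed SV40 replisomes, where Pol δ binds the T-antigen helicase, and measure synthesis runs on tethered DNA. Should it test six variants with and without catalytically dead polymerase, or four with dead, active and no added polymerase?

The first option trusts a nonworking molecule to be a simple probe, although its remaining contacts can change the thing being probed. Here the helicase is the docking site or partner. Unlike the protease, it appears to benefit: dead polymerase may stabilize it without dislodging the working enzyme, and runs can lengthen. The clamp could get credit for the helicase's doing.

The team should test four, matching active and dead, exonuclease-free enzyme at perhaps 30 nM. A variant suggests displacement when its uninterrupted runs are shorter with dead than active enzyme. Brief residence away from the fork proves nothing. Each also needs a bulk time course with saturating mutant, where normal growth to the unchallenged single-molecule total length suggests replacement only after the resident lets go.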